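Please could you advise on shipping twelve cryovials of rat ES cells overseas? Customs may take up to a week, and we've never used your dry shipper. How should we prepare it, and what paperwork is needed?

A dry shipper should cover this, provided it holds for at least two weeks, allowing for transit and customs. Hold times fall with age, so test this one first. Weigh it empty, fill with liquid nitrogen and top up until absorption stops, usually over 24 hours. Pour off all free liquid, then weigh it daily for three days. Dividing the absorbed nitrogen weight by the daily loss estimates the hold time.

Recharge and drain it before dispatch, load the vials on precooled canes and add a temperature logger. Mark the case to stay upright, since tipping greatly shortens the hold time. Keep backup vials at home.

You'll need an air waybill, pro forma invoice, packing list, declaration that the cells are noninfectious and for research only, and usually an MTA and mycoplasma report. Have the recipient confirm import permits and veterinary certificates, mentioning any serum or feeders. A properly drained shipper is normally exempt from dangerous goods rules under IATA special provision A152, which should be stated on the waybill. Genetically modified cells may fall under UN3245, so have your safety officer confirm the classification.

Send it on a Monday with a specialist courier who can recharge it during delays, once their broker has checked the documents. Declare the shipper as returnable to help avoid duty.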